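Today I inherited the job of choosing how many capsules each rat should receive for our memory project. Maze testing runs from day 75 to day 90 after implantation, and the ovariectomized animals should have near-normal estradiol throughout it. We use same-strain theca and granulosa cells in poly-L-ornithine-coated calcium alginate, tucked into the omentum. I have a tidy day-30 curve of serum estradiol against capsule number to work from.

I should run a pilot with weekly estradiol through day 90 before fixing the dose. Reading a number off the existing curve assumes each capsule will be equally productive at maze time. These implants can begin losing estradiol output around day 40-60, so I could underdose during the very weeks that count.

Could cheaper checks cover me? I will collect progesterone, FSH and LH, but the first can stay flat and the others suppressed throughout a decline. Finding sound capsules, live cells and hardly any fibrosis would not settle it either.

I also cannot just add a standard surplus. Calcium behaves differently across labs for reasons nobody has established, and uncoated beads injected subcutaneously in hyaluronic acid can maintain estradiol for twelve weeks. I need our own number.

I will make two otherwise identical batches, using calcium and strontium chloride, after screening strontium concentrations for integrity, viability and secretion. Strontium may keep estradiol level and the gel free of visible calcification, but that is too lightly tested to take on trust. Each batch gets ovariectomized empty-capsule controls with the same crosslinker, since strontium has its own effects on bone. Intact rats will define my target.

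For each gel I will compute R = (T90 − C90)/(T30 − C30), using mean estradiol in treated rats, T, and their controls, C. I will compare individual slopes after day 40, expecting any gap to show best after day 60. Early and late explants go for von Kossa staining.

If estradiol drops by itself, I suspect the material ahead of luteinization, especially if only calcium capsules fade and mineralize. That would still leave calcification versus stiffness unresolved. If both batches fade or progesterone climbs, I investigate oxygen, cell survival and luteinization.

Then I can choose a formulation with R near one and a dose that meets the target on days 75-90. Changing the site, cells, donor matching or duration means checking again.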